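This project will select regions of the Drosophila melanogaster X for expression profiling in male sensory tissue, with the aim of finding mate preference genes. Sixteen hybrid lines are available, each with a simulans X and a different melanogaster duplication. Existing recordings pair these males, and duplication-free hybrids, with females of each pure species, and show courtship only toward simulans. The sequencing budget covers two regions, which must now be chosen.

Selection will wait for a further assay. The existing zeros cannot rank regions, because a segment may alter preference while other cues still block courtship of melanogaster. Reduced courtship of simulans relative to controls cannot rank them either, since carriers generally may court half as often or less.

We will use F1 hybrid females, which carry the melanogaster pheromone but provoke weaker rejection. A pilot must show that simulans-X hybrids court them occasionally and that hybrids with the whole melanogaster X favor them over simulans.

Each line will supply about 80 males for F1 females and 80 for simulans females. Courtship in at least three of 30 minutes will count as positive. The outcome is the within-line difference in fractions courting, F1 minus simulans, assessed by Fisher's exact test with Holm correction. The other lines will provide the reference.

Regions will advance to sequencing if a significantly positive difference is supported by greater courtship of simulans females perfumed with 7,11-heptacosadiene than of solvent-treated females. We require this confirmation because evidence for the design is limited. Negative regions will remain unresolved, since duplications miss recessive alleles.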